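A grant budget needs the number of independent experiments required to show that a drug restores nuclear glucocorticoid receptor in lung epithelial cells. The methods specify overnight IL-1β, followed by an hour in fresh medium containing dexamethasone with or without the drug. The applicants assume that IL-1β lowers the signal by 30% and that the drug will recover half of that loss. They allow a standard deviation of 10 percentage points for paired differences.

Add IL-1β to the challenge medium before calculating anything. The deficit D is about 30 points when cytokine is present before and during steroid, but near zero after washout. Half rescue equals D/2, so 80% power at two-sided 5% significance requires

n ≈ (2.8 × 10 / (D/2))².

With D = 30, this gives four experiments, or about six after small-sample correction. As D approaches zero, n grows without bound, so the written protocol may leave nothing to rescue. Pilot both schedules, because this estimate of D rests on one cell line.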